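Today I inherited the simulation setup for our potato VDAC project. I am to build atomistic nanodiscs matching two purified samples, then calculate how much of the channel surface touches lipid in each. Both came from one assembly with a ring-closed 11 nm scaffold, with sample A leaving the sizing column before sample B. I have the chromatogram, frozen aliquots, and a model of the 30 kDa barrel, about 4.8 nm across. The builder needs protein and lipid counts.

Start with one barrel for A and two for B, and get the aliquots checked before spending computer time. My instinct was to put more protein in whatever came out first, but that assumes the disc grows to accommodate it. With a sealed scaffold, protein comes at the expense of lipid, and a doubly occupied disc can emerge later, even where a singly occupied disc with a shorter scaffold would appear.

For n barrels I will use N = 2(64 − 18n)/0.6, taking 64 nm² inside the belt, 18 nm² per barrel including its lumen, and 0.6 nm² per lipid. That means about 150 lipids for A and at most about 90 for B. Two barrels exceed the 9 nm bilayer width, so B should be oval, with less area still and possibly direct scaffold contact. Reversing the samples would therefore misassign the lipid exposure I am meant to report.

This ordering rests on limited evidence. I will request separate cryo-EM class averages for A and B and rebuild if the visible barrel counts disagree.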